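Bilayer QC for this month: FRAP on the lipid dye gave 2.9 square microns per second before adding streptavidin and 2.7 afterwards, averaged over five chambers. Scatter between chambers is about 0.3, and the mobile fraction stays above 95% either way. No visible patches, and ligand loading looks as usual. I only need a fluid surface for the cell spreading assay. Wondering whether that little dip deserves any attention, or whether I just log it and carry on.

I can log it and carry on. A drop from 2.9 to 2.7 square microns per second is about 7% and smaller than the scatter between chambers. Even if it is real, a little drag from bound streptavidin is expected. Both values are typical of a fluid supported bilayer, and with a mobile fraction above 95%, no patches and normal ligand loading, the surface is fine for cell spreading.

I'll record both values with the scatter, temperature and lipid batch as a baseline for next month. I'd only look again if diffusion fell well outside the usual range, the mobile fraction dropped below about 90%, or patches appeared.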